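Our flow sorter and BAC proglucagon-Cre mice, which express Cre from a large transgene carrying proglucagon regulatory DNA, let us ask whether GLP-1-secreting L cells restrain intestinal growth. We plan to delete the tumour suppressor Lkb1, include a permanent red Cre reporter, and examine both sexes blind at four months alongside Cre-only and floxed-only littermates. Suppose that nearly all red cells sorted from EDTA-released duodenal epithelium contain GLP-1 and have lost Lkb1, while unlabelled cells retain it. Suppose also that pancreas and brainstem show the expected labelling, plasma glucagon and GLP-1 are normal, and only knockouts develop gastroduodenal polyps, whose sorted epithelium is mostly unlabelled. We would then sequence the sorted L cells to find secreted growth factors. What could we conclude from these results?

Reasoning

Polyps confined to the knockouts would implicate Lkb1 loss in some Cre-expressing lineage, since your littermates account for the transgene and the floxed allele separately. Proglucagon is also expressed in pancreas and brainstem, but normal glucagon and GLP-1 argue against a general excess of its products, including the gut growth factor GLP-2, which is released alongside GLP-1.

Mostly unlabelled polyp epithelium would also argue against mutant epithelial cells simply expanding. The reporter could miss some deletion, but your unlabelled cells retain Lkb1. It would therefore look as though mutant cells were instructing normal neighbours to grow.

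Whether those are L cells depends on what reached the sorter. EDTA releases epithelium and leaves fibroblasts and smooth muscle behind, so even a perfectly pure sort says nothing about recombination in those layers. A BAC transgene can be active outside its intended cells, and brief expression in an embryonic precursor deletes Lkb1 permanently in all its descendants. That matters here because Lkb1 loss in gut mesenchyme is sufficient to produce Peutz-Jeghers-type polyps with genetically normal epithelium, typically near the gastroduodenal junction. L cells, by contrast, are most plentiful in the ileum and colon. A small mutant stromal population could thus produce every result you describe and explain the location better. Sequencing L cells would not expose the mistake, because they would yield plausible secreted factors either way.

You could conclude that Lkb1 loss in a Cre-marked lineage causes polyps, probably by acting on neighbouring epithelium, but not that L cells restrain growth. I consider a stromal origin a serious risk, and the likelier explanation. Before sequencing, section intact polyps and adjacent wall, and examine the red reporter alongside GLP-1, EpCAM, PDGFRα and smooth muscle actin. If red cells are exclusively epithelial, L cells become a reasonable target. If the stroma is red, hold the sequencing until an independent, epithelium-restricted deletion shows that polyps can form without mutant stroma.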